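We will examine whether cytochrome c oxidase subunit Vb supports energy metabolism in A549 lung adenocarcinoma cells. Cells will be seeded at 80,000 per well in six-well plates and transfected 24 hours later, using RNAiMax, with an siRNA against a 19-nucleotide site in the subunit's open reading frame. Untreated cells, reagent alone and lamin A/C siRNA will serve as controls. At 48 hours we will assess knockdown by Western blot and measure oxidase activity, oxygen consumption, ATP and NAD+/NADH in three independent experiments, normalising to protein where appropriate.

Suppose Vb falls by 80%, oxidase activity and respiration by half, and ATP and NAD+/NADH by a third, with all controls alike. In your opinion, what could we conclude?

Consider what a transfected cell experiences. Its Vb message falls within hours, and existing oxidase is then lost through turnover and about two divisions. Without Vb, replacement complexes assemble poorly. Electron flow slows, NADH is reoxidised less readily, and glycolysis makes up only part of the ATP shortfall. An 80% loss of subunit, halved respiration and smaller metabolite changes fit that sequence well.

Could the cell instead be crowded or starved at harvest? Starting from 80,000, you would have very roughly half a million cells per well after three days, normally still below confluence and adequately fed. The controls would be at least as crowded. ATP and NADH can shift within minutes during harvesting, so quench directly in the well, but handling would not explain lower Vb protein and oxidase activity.

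The cell also experiences whatever other transcripts your siRNA silences. The lamin control covers transfection stress and engagement of the silencing machinery, but not sequence-specific effects. However, an off-target explanation would require losing most of a necessary oxidase subunit to do little, while an unrelated target happened to impair that same enzyme. That is unlikely, although a smaller contribution to the ATP drop is possible.

I would conclude that Vb is needed for full oxidase activity and respiration in A549 cells, and helps maintain their ATP and redox balance under these culture conditions. A second siRNA or an siRNA-resistant rescue would secure the attribution. The result would not by itself show that this dependence is specific to cancer cells.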